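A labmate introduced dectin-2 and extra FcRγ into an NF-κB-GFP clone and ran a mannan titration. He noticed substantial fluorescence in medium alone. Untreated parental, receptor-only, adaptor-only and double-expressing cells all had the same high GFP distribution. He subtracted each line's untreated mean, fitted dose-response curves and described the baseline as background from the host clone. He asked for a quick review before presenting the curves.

His treatment of the baseline is sound. Recognition of a culture's own glycans becomes the leading explanation when adding a lectin and its adaptor lifts untreated cells above the parental level. Here, the parental clone is just as bright without either construct, so the introduced receptor does not account for the fluorescence. Days of culture in competing sugar would address an increase that never occurred. He should keep the subtraction, show the four untreated histograms beside the fitted curves and present the work as planned.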